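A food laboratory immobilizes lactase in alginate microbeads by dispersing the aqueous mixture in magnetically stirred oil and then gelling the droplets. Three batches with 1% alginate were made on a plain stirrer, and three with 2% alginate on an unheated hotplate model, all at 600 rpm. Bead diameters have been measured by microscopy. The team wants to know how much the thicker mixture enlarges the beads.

Each bead begins as a droplet broken off by the flow. Its size therefore reflects both the recipe and the agitation delivered, which the rpm setting does not measure. Treating these influences as multipliers gives, for each batch,

log(mean diameter) = baseline + A(alginate) + S(stirrer) + error.

Subtracting the two group averages estimates ΔA + ΔS. Replication shrinks the error but leaves ΔS untouched, so close agreement between batches cannot exclude it. Nor can an estimate of plausible speed error, since coupling and plate design may also contribute.

Stirrer models can shift particle diameter by about a third, making ΔS roughly 0.3 in natural logs. That figure rests on little evidence, from another material, so it must be measured for alginate.

To cancel ΔS, make both recipes on one stirrer with the same vessel and bar. To measure it, complete three batches of each recipe on each stirrer and fit the equation with an interaction added. Report the alginate effect separately by stirrer if it differs. Meanwhile, the existing gap can only be attributed to recipe and stirrer together.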